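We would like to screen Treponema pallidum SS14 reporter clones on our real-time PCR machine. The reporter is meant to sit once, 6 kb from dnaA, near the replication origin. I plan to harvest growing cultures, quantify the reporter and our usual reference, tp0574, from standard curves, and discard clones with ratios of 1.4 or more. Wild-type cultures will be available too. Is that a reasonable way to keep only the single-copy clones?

Test tp0574 before discarding anything. In SS14, droplet digital PCR reads a single copy near the origin about one-third to two-thirds too high against that distant gene. Whether real-time PCR does the same is unsettled, but if it does, your cutoff will reject good clones.

Add an assay for dnaA, provided its target is absent from your vector and homology arms. In droplets, this neighboring reference removes most of the insert's excess. Using your standard curves, measure dnaA/tp0574 in both wild type and clones. If the ratios are near 1, keep tp0574 for those conditions. Otherwise, calculate copy number as reporter/dnaA.

Replace your fixed cutoff with a measured one. Quantify the native insertion site against dnaA in replicate wild-type cultures, harvested like the clones, and take that spread as your single-copy range. Look for extra copies in clones that repeatedly exceed it. Whatever the ratios, test for vector backbone and sequence across the locus, then keep the clones with one clean insertion.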